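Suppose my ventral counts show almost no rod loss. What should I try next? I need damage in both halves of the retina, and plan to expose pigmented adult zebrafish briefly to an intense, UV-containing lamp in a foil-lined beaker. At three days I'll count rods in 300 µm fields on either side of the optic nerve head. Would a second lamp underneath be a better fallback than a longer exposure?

First ask whether a blank field would mean an undamaged half. Your fields get their names from a reference point, and when such a point is far from central, both samples can come largely from the same half. One may catch a localised effect under the wrong label while the other misses it altogether.

The zebrafish nerve head lies inside the ventral half. Under your conditions, the rod lesion is a narrow strip dorsal to the nerve but mostly ventral to the retina's midpoint. Your “dorsal” field would pick up ventral damage, and your “ventral” field would sit beyond the strip. You could end up raising the dose to produce an injury you already had.

So remeasure the same sections before changing the lighting, with halves defined at the midpoint of the whole retinal arc. Mark where rhodopsin falls by at least 50% relative to corresponding unlesioned retina, and measure how far that zone runs into each half. Give any cone subtype its own borders. If you also need the fraction of rods lost, count at set distances from the midpoint.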